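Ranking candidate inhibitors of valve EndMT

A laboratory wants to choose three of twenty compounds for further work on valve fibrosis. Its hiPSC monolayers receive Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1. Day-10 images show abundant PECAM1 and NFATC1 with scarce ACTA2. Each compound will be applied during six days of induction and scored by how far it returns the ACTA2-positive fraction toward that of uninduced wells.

The ranking depends on a stable uninduced reference. Percent inhibition is 100 × (I − D)/(I − U), where I, D and U are the ACTA2-positive fractions in induced, drug-treated and uninduced wells. If U rises spontaneously, the denominator shrinks and noise can decide the winners.

Cells specified with BMP4 and TGFβ1 carry this risk, probably because both factors promote EndMT. They may become largely mesenchymal by day 16 despite excellent day-10 images. Unless their stability has been demonstrated, they should be replaced before screening with cells specified by VEGF alone.

Seed day-4 progenitors on Matrigel at 100,000 cells/cm² in E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 for the first day only. Renew the E6 and VEGF on alternate days, adding no BMP4, TGFβ1 or FGF2. Confirm the day-10 yield by flow cytometry. With these progenitors, nearly nine cells in ten should express each of GATA4, PECAM1 and NFATC1.

From day 10 to day 16, maintain reference wells in 100 ng/mL VEGF. For induction, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1 in E6.

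Before testing compounds, compare both endpoint groups with day-10 material. The reference should remain cobblestoned, retain PECAM1 and nuclear NFATC1, and show little increase in COL1A1, POSTN, CDH2 or TWIST1. If sequenced, it should cluster with day-10 cells. Plan for U near 15% and I near one half. Once the line passes, run the screen with both controls on every plate.

Support for this recipe is limited to a single line, and experience elsewhere is mixed, so each laboratory should stain an uninduced time course. The cells are less mature than adult valve endothelium, and a lower ACTA2 fraction could reflect either less conversion or less overgrowth by other cells.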